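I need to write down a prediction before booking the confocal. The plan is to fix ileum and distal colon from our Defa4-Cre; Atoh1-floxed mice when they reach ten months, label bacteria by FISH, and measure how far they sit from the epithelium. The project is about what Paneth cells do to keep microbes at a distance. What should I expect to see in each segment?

At ten months I should expect an ileum short of mucus as well as antimicrobials, so bacteria may well lie closer. In this line, Paneth cell loss widens with age to all small intestinal secretory cells. The colon should still make goblet cells, which means it can't vouch for the ileum. I'll stain adjacent sections of both segments for goblet, tuft, enteroendocrine and Paneth cells, alongside Cre-negative littermates. I'll assign any shift to Paneth cells only if the other three are intact. If they're depleted, I'll describe it as following small intestinal secretory loss.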